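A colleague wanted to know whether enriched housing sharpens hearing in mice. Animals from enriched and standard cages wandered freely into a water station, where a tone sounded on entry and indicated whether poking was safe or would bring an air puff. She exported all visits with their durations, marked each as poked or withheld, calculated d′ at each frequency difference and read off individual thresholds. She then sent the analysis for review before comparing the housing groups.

Freely moving mice make many split-second visits, probably without seeking water. Her scoring turns the safe ones into false alarms, pulling d′ down and thresholds up. If enrichment changes how much mice dart about, it could appear to change their hearing.

She should inspect each group's safe-visit durations for an early, almost poke-free spike. If she finds one, she should mark where it ends, exclude every shorter visit for safe and punished tones alike, and recompute thresholds. The housing comparison belongs in her report in both versions, since some discarded visits will be mice recognising the punished tone and bolting.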